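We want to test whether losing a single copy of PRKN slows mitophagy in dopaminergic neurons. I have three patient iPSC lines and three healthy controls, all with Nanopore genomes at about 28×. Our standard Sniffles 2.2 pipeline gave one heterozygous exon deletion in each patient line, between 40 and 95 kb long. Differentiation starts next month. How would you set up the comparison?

First establish that each patient line retains a working copy. Default Sniffles can report one deletion accurately while its coverage filter rejects a larger one on the other chromosome. You could then attribute complete parkin loss to a single damaged allele. Treat these genotypes as undetermined for now.

1. Plot binned depth over PRKN and a few megabases either side in all six lines. Copy number is twice local depth divided by the diploid baseline.
2. Repeat calling with `--long-del-coverage 1.5 --long-dup-coverage 1.1`. The false-positive rate of these settings is unknown, so confirm additions against depth and junction reads.
3. Follow up plateaus near 1.5 or 2 times baseline even without a call. Large gains can stay uncalled after both tuning and realignment.
4. Phase any second variant, using optical mapping if reads cannot link the pair.

Admit a line to the single-copy group only if its other exons have normal dosage and neither relaxed nor small-variant calling finds a credible second hit. Differentiate those lines alongside the controls, and analyse biallelic lines separately.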